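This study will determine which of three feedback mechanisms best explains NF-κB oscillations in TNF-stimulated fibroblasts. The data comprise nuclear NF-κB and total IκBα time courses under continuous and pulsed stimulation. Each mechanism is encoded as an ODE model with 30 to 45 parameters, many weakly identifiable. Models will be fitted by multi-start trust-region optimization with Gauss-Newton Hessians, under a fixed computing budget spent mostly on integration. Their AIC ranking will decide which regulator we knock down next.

Compute every optimization step in the plane of the gradient and Newton direction. AIC requires each model's best likelihood, so a missed optimum could send us after the wrong regulator. Solving the full subproblem exactly adds little runtime, but usually reaches that optimum less often per gradient evaluation, probably because it is more sensitive to errors in the approximate Hessian.

Using the bound-scaled gradient ĝ and Hessian H, we will obtain −H⁺ĝ by SVD least squares and orthonormalize it with ĝ to form Q. We will minimize ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ no greater than the trust radius, then convert Qq back to parameter units. Bounds will remain finite and plausible.

Because evidence across laboratories is mixed, each model will first be piloted with both solvers from shared starts. Success will mean ending within two negative log-likelihood units of that model's best pooled fit. We will report successes per gradient evaluation alongside raw counts, since early stopping can flatter the ratio. The exact solver will be used wherever it is clearly superior, and AIC will be calculated after the production runs.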